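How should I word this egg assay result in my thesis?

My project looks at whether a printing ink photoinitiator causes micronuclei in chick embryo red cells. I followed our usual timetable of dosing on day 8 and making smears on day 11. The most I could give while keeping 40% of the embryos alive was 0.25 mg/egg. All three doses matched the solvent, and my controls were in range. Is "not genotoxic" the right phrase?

Not yet. When toxicity holds you below 1 mg/egg, day-8 embryos may never survive a dose that would produce micronuclei. Treat a new batch once on day 9, still making smears on day 11. They may tolerate two- to tenfold more, so don't recycle your doses. Range-find past 2.5 mg/egg, solubility permitting, then test at least three levels up to your new viability cutoff, with controls. Skip multi-day dosing, which has no proven edge. This advice comes from few chemicals, so see whether your own limit moves.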